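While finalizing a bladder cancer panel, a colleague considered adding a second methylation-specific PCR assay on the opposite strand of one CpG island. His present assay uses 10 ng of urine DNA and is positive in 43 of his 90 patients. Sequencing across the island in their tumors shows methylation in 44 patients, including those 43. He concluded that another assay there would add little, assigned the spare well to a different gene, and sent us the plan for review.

Compare the patients already detected with those whose tumors carry the methylation. The assay finds 43 of 44, so a second assay on this island has only about one more patient to find through tumor methylation. His conclusion is sound.

A second assay can be valuable when scarce, fragmented DNA causes the first to miss many methylated tumors. Different regions and strands then supply separate chances to capture a rare template, and the combined yield is best forecast from independence with a modest discount. Urine at 10 ng makes that worth considering, but the matched tumors show that such dropout is barely occurring here. Of the 47 patients he misses, 46 have tumors with no methylation to detect at this island. An independence forecast would wrongly treat them as recoverable, while the extra assay could still add false positives.

He should go ahead with one assay for this island and give the spare well to another gene, preferably one methylated in those 46 tumors. As usual, he should then check the finished panel's specificity in controls.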